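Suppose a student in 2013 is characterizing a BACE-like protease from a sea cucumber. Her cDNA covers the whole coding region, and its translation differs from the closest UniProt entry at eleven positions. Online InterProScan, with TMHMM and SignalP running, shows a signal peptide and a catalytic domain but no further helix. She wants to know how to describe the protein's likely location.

**Eleven residues separate this protein from its nearest UniProt entry. Why does that matter?**
The online service of that period omitted terminal helices from BACE-family sequences that matched an entry exactly. Even one difference avoids the omission.

**When would a missing helix need a second look?**
It would if the sequence were identical to an entry. She would then run TMHMM and SignalP directly, or resubmit a copy with one residue changed.

**What should she report?**
The predictor examined a complete, nonidentical sequence and found no anchor. She should report the protease as predicted soluble.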